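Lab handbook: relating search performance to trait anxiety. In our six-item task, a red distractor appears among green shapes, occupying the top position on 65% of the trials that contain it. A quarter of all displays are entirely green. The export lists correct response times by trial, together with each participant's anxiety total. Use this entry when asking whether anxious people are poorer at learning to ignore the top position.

1. Keep the all-green trials, because they reveal capture, and stronger capture leaves more to suppress.
2. Score suppression as other-position minus top-position time, and capture as other-position minus all-green time. Use disjoint other-position trials to avoid shared noise.
3. Correlate suppression with anxiety before and after partialling out capture, since distractibility alone can create an association.
4. Flag odd-versus-even suppression scores with squared robust distances (minimum covariance determinant) above 13.8, because a few extremes can inflate reliability.
5. Report split-half reliability and correlations with and without those participants. Interpret only associations surviving both checks as learning.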